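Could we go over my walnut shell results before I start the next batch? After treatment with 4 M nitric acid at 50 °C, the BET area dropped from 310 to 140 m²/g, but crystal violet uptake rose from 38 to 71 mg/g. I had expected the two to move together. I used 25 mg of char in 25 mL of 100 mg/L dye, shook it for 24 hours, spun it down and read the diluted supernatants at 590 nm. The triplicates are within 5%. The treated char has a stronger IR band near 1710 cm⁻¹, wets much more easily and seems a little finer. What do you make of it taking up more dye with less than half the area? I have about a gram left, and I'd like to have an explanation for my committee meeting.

Your results make good sense, because surface chemistry often matters more than area for a cationic dye. I see three contributions, in order of likely importance:

- Oxidation added binding sites. The 1710 cm⁻¹ band is consistent with carboxyl groups, which ionize and attract crystal violet. Your extra 33 mg/g is only 0.08 mmol/g, well within what nitric acid can introduce.
- Much of the lost area was probably never available to the dye. Nitrogen enters micropores too narrow for crystal violet, so blocking or collapsing them costs little uptake.
- Better wetting and finer particles improve access, especially if the original char has not equilibrated in 24 hours.

Before the meeting, I would make these checks, which need about half your remaining gram:

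- Add a known amount of dye to supernatant from a char-only tube, dilute as usual and compare its spectrum with a standard. Oxidized chars can shed soluble fragments that alter dye absorbance and exaggerate uptake. Matching peak position and height clears that concern. Otherwise, wash with dilute bicarbonate, dilute HCl and water, then retest.
- Measure the final pH, then repeat both chars in the same dilute buffer near pH 6, using one sieve fraction and reading at 24 and 72 hours. A persistent gap supports chemistry, while a closing gap points to kinetics.
- Estimate carboxyl groups by Boehm titration. Shake duplicate 100 mg portions of each char in 10 mL of 0.02 M sodium bicarbonate for 24 hours, then back-titrate alongside a blank.

If titration is impractical, compare uptake with and without 0.1 M NaCl, using matched standards. A larger drop for the treated char supports electrostatic binding.

You could tell the committee, "Oxidation reduced the nitrogen-accessible area but appears to have added acidic sites that bind cationic dye." Present 71 mg/g as uptake under these conditions, since capacity needs an isotherm. For the next batch, keep the treatment unchanged and cover about 25 to 400 mg/L.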